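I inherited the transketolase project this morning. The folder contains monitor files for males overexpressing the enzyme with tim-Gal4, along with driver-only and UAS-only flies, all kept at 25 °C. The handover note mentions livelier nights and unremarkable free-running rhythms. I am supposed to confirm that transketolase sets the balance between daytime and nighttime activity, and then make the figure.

My first instinct is to repeat the run, but what would that show? Only one genotype here manufactures a driven protein. Under tim-Gal4, unrelated proteins can tilt day against night with period and rhythm strength untouched, so I could replicate an artifact beautifully.

What I need most is to see transketolase beside lacZ and luciferase under the same driver. I'll add a catalytic mutant too. Four driven lines, four outcrossed UAS lines and the outcrossed driver make nine genotypes. I'll match backgrounds, copy numbers and, if I can, vectors and insertion sites, then load about 32 males apiece for five cycling days and at least four dark ones.

From each fly's day and night means I'll get (D − N)/(D + N), treating the two conditions separately. Transketolase has to stand consistently apart from both unrelated proteins and its parents in Tukey comparisons after ANOVA, with no matching pattern among undriven lines. The mutant addresses catalysis if protein levels are comparable, but it can't replace lacZ and luciferase, since it might retain binding or some activity. For now, my legend will say that specificity is unresolved.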